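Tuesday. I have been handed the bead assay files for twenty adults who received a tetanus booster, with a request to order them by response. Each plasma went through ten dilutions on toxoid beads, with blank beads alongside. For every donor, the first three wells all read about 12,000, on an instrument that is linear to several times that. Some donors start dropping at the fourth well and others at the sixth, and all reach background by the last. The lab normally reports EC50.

Would a midpoint lose anything here? It would if donors flattened out at widely different heights, because EC50 ignores height and flatters low curves. I would then want curve area or a single-dilution signal.

But everyone holds at 12,000, and the detector isn't clipping. These curves differ by sliding sideways, so the usual readout is right.

I'll subtract the blanks, fit signal = Bottom + (Top − Bottom) / (1 + (d/EC50)^slope) against reciprocal dilution d, inspect the residuals, and list the donors with the largest EC50 first.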